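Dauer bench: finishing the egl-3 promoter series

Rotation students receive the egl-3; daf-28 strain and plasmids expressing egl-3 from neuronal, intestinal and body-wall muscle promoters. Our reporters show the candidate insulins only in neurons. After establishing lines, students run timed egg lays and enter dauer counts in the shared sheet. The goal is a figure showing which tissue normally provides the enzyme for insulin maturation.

A quick reading could name the best-rescuing tissue as the natural source and discard a rescuing muscle line as a failed control. Both could be mistakes, because EGL-3 can sometimes work from tissues without detectable substrate, possibly after secretion. Intestine may even outperform neurons.

1. Score all three tissues alongside siblings that lack the array. Muscle normally lacks EGL-3, so it tests distant action and cannot serve as the negative control.
2. Compute (M − T)/(M − B) from the dauer frequencies of double mutants (M), transgenics (T) and daf-28 animals (B). This gives the share of the defect corrected.
3. Measure expression in each line, because a strong promoter can make a tissue look important.
4. Delete endogenous egl-3 separately in neurons and intestine in the daf-28 background, and confirm rescue at single copy. Build the figure around these results, because arrays show only what can suffice.
5. Repeat these checks for any new phenotype. Distant rescue has little evidence behind it, and labs disagree for reasons nobody knows. Complete rescue from specific neurons with none from gut is also ordinary.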